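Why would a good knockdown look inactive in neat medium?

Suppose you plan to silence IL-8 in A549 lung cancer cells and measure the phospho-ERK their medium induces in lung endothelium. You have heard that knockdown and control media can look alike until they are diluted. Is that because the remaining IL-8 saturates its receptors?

Possibly, but compensation by other factors or generally weaker secretion could also explain it. With U87 glioblastoma medium at 1:20, IL-8 knockdown partly lowers brain endothelial phospho-ERK. Evidence that full strength erases this is thin.

1. Equalise A549 numbers and verify depletion by ELISA, so the media are comparable.
2. Test and report both media neat and at 1:20, since neat alone might conceal a contribution.
3. If only diluted media differ, restore IL-8 to the diluted control's level to test the cause. If signalling recovers fully, credit IL-8 at that dose.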